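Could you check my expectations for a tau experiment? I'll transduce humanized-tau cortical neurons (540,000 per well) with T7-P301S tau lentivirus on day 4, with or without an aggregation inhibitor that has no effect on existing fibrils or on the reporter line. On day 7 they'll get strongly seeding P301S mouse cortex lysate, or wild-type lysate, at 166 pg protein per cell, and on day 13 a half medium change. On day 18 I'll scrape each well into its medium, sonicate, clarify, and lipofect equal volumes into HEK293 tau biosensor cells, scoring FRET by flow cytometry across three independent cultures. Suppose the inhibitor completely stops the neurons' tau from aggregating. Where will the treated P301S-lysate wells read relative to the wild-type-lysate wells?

The biosensor responds to any seed-competent tau delivered into it, whether it came from your neurons or from a mouse. So I need to ask how much inoculum is left on day 18. At 540,000 cells and 166 pg each, you add about 90 µg of lysate protein per well. One half medium change removes at most half, and scraping into the medium collects everything else, whether free, surface-bound or internalized. Neurons will degrade some, but fibrils are durable, and your inhibitor leaves them alone. Even if only a tenth survived, that is roughly 9 µg of lysate equivalent, and lipofected biosensors typically respond to a microgram or less of strongly seeding lysate.

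So the treated P301S wells should read well above the wild-type wells, even with complete inhibition. They could even approach the untreated wells, making a perfect inhibitor look weak.

I'd wash before harvesting, and measure the remaining carryover in identically seeded tau-knockout neurons without the virus. To see new aggregation directly, measure insoluble T7-tagged tau, since the inoculum lacks that tag.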